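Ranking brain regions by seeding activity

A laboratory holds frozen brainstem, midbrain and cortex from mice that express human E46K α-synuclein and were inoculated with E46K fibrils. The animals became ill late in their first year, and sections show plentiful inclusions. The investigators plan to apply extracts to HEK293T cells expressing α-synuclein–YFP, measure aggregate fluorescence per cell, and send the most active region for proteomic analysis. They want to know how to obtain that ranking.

Seeding signal depends on the reporter as well as the tissue. An E46K-only reporter can miss these seeds entirely despite matching their sequence, leaving a ranking of noise. Use full-length α-synuclein–YFP carrying both E46K and A53T. The proposed, untested explanation is that E46K fits the seed's fold, while A53T speeds aggregation enough to keep pace with daily cell division. First confirm that inclusion-bearing brain scores above control-inoculated brain in this line. Then load equal amounts of each region, read after about four days, and rank by aggregate fluorescence per cell relative to the corresponding control region.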